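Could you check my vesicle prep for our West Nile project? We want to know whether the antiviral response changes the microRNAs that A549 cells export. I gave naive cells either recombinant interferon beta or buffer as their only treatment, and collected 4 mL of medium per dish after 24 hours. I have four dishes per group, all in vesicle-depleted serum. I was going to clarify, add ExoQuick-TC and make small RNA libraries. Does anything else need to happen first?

Your plan is suitable as it stands. An extra step is needed when medium comes from flavivirus-infected cells, because virions precipitate beside the vesicles and bring their RNA into one side of the comparison. That is when you would add RNase A and heat to 56°C, opening the more fragile virions for digestion. Your dishes received only interferon or buffer, so there are no West Nile particles to remove, and heating would risk cargo for no benefit.

Spin the medium at 3,000 × g for 15 minutes to clear cells and debris. Transfer equal volumes of supernatant to fresh tubes and precipitate with ExoQuick-TC according to its instructions. Drain the pellets well, set a little aside to check particle appearance and CD9 or CD63, and extract the rest with a kit that retains small RNAs.

Handle both groups in the same batch, and treat each dish as one replicate. Confirm the interferon response in the cells with a transcript such as IFIT1. When you write up, describe the material as a mixed vesicle preparation, since precipitation does not yield pure exosomes.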